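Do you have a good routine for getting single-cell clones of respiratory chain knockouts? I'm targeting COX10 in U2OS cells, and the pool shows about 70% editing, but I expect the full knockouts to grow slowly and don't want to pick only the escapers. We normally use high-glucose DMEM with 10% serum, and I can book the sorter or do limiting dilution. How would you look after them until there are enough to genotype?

I'd sort single cells into supplemented, partly conditioned medium as soon as the pool has recovered, since the knockouts will lose ground with each passage. Freeze some pool first. With 70% editing, perhaps half the cells or fewer will have every allele hit, and fewer still will be true nulls.

- Start supplementing now. Add 1 mM pyruvate and 50 µg/mL uridine to your high-glucose DMEM, because cells without respiration need them to sustain aspartate and pyrimidine supply.
- Prepare four or five 96-well plates with 150–200 µL per well. Use 15–20% serum and about one-third filtered conditioned medium from subconfluent parental cells, with both supplements at full strength. Fill the edge wells with PBS.
- Sort live singlets with a 100 µm nozzle in single-cell mode. If survival is poor or the wait is long, use limiting dilution at 0.5 cells per well.
- Leave them for five to seven days, then mark wells with a single colony. Change half the medium every four or five days, and more often as they fill out, since knockouts acidify it quickly.
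- Keep the plates for five or six weeks. Take 30–40 clones, favoring small and late colonies but including a range, as growth alone won't give you the genotype.
- Expand at about 70% confluence into 48-well and then 24-well plates, avoiding hard splits. Take a quarter of the cells at the first passage for crude lysis and PCR, and freeze early.

Genotype by amplicon sequencing if you can, because U2OS is aneuploid and may have more than two alleles. Keep clones with only frameshifts, then confirm loss of MT-CO1 or MT-CO2 by western. Aim for three independent knockouts plus control clones from the same procedure.

For a cheap early screen, put a duplicate well into glucose-free medium with 10 mM galactose and dialyzed serum. True knockouts should die or stall within a few days, while escapers keep growing.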